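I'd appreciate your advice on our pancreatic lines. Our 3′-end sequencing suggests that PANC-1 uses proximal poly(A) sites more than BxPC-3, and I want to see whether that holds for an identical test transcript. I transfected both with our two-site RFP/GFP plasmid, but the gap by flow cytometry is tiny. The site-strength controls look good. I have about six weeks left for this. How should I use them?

Your first instinct may be to try other proximal sites until the lines separate. However, a sound reporter can still miss a difference between lines when it is expressed transiently. Spend the time integrating the one you have.

1. Transfer your weak-proximal, strong-distal cassette into a selectable, doxycycline-inducible piggyBac vector with rtTA. Prepare a distal-only control too.
2. Introduce each with transposase, generating three independent polyclonal pools in each line.
3. Select for about two weeks. An unselected, transposase-free culture should lose all inducible fluorescence before you proceed.
4. Induce everything together and collect flow data once the ratio is steady, usually near 48 hours.
5. For each pool, subtract the line's control value from the median log2(RFP/GFP) of RFP-positive cells.

If delivery was hiding the difference, PANC-1 should now score higher. Experience with this fix is limited, so use your sequencing, including the intronic sites, as the check on direction. Your transient data remain useful for ranking sites within either line.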